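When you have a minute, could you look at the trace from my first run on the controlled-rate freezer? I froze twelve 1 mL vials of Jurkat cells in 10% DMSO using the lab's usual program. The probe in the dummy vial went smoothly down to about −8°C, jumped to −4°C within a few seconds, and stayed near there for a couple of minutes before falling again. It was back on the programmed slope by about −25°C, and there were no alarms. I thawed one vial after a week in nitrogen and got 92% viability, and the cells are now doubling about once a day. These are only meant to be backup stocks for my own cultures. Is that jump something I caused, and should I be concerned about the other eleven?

You didn't cause it, and the other eleven should be fine. That is a normal freezing trace:

1. The liquid supercooled to −8°C before ice nucleated.
2. Ice formation released latent heat, warming the vial to near its freezing point, about −4°C in 10% DMSO.
3. The temperature held while much of the water froze, then caught up with the program.

Each vial nucleates at a slightly different temperature, so recovery may vary a little, but 92% viability and daily doubling are just what you want from Jurkats. There's no need to test more vials or change the program. Keep the rest in nitrogen, avoid letting the box warm when you retrieve one, and save this trace as a reference for future runs.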